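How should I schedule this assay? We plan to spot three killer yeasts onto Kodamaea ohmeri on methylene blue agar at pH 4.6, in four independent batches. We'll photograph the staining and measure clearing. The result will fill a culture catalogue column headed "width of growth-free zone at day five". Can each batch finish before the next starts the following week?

Best answer: Clearing and staining both reflect damage, and measurements sharing a basis also share omissions. This matters when their silence is used to deny something that neither can see. K. ohmeri can form a late white halo of elongated cells without losing viability, so calling it unresponsive from those scores can be wrong.

That could happen on your lawns too, but your column specifies a width on a fixed day. Later elongation cannot change it.

Run the batches weekly, with all three producers in each. Measure on day five, enter zero where there is no clearing, and report the mean and spread under your existing heading.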